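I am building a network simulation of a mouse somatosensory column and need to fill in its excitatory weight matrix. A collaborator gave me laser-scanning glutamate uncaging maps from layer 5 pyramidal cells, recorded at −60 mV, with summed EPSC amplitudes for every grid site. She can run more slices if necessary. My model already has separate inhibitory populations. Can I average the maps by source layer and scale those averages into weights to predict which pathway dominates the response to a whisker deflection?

Each pixel arises when a flash fires local neurons, including parvalbumin (PV) interneurons. These spike earliest and probably prevent some excitatory cells from firing. Your averages therefore already contain inhibition, which the simulation would apply again. Something like a third of the input could be missing, unevenly across layers, so one scale factor cannot repair the weights.

Ask for new maps from PV-Cre mice expressing Cre-dependent eNpHR3.0 throughout the grid. Your collaborator should map each cell with and without full-field 593 nm light, lasting from 7 ms before to 60 ms after each flash and bright enough to stop labeled PV cells from spiking. This avoids the epileptiform activity that GABA-A blockers cause.

For each site, sum EPSCs beginning at 3–25 ms and subtract spontaneous rate × mean amplitude × 22 ms. Derive weights from the silenced maps, using spike counts taken under yellow light if you normalize.

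Evidence for the size of the bias is thin, so inspect her silenced-to-control ratios by layer. The new values remain lower bounds, so also test whether larger weights change your prediction.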